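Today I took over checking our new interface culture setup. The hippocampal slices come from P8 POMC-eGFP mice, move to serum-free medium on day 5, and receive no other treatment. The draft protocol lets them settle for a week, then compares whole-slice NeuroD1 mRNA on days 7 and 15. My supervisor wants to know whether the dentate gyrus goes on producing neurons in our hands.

Two things could falsely reassure me. The larger is the gene. Output of granule cells can shrink about tenfold in culture with hardly any movement in total NeuroD1 message over 15 days, however stage-specific it is in vivo. The other is the settling week, which would hide most of the decline.

So I'm rewriting the protocol around DCX, plus Hes5 if the RNA stretches. Freshly cut tissue becomes day 0, followed by harvests on days 1, 3, 7 and 15, at five slices a tube. Subtracting reference Ct from target Ct gives ΔCt, and I'll plot 100 × 2^−(ΔCt − mean day 0 ΔCt). I anticipate about half the starting signal on day 3 and around a quarter eventually, with the real loss of new neurons being steeper.

Support for those numbers is slim, but our reporter lets me check. I'll photograph sister slices daily at fixed exposure and subtract background, keeping some unimaged until the end to test for bleaching. If fluorescence fades, a transcript must fall too to stay in my panel.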